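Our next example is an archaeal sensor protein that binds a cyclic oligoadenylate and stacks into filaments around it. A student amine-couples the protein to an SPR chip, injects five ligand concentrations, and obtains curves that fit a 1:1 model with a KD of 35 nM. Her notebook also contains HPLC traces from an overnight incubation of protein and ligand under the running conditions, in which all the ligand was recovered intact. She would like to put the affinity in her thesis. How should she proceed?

A falling SPR signal tells you that mass is leaving the surface, without telling you in what chemical form. To call that decline dissociation, you need the molecule that leaves to be the molecule that arrived.

When would that fail? Some ring nucleases assemble on binding their ligand and then cut it. Couple them densely, and neighbours can form active enzyme whose products wash away. The fitted off-rate becomes roughly koff + f × kcat, with f being the share of bound ligand in active oligomers, and binding can look far weaker than it is. For those enzymes, you lower the density until the KD levels off and compare it with a non-cleavable analogue.

Now look at her HPLC traces. The ligand spent a whole night with the protein, which was free to assemble, and it came back intact. This sensor stacks without cutting. There is no cleavage term to remove, so she has no reason to order a modified ligand or search for a density at which turnover stops.

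She should finish the analysis in the ordinary way. First, she subtracts the reference channel and buffer blanks. Second, she checks that her concentrations extend well below and above 35 nM. Third, she compares the fitted maximum response with the theoretical one, which is immobilised RU multiplied by ligand mass over protein mass. Fourth, she fits all the curves together, inspects the residuals, and makes the routine checks for mass transport and avidity, such as changing the flow rate and looking for a second dissociation phase. Finally, she calculates KD as koff divided by kon and repeats the measurement to estimate its uncertainty.

If those checks are satisfactory, 35 nM goes into the thesis as measured, together with the buffer, temperature and immobilisation level.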